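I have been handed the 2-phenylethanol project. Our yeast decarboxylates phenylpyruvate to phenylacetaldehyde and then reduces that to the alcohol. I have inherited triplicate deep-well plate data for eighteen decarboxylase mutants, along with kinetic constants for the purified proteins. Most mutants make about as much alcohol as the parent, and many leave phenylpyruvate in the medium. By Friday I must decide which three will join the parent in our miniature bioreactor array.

My first instinct is to clear that phenylpyruvate with the quickest enzymes. But this step makes an aldehyde. At the higher flux of a fed reactor, it could outrun reduction, injure the cells, and leave substrate behind for that very reason. Plates may never reach that flux, so a much weaker enzyme could look unremarkable there and still finish first.

I need to cover a range, then. I'll drop only mutants that grow badly or fall clearly below the parent's titer, given the scatter between wells. Leftover substrate won't count against anything. For the rest, I'll calculate v = kcat × S/(Km + S) relative to the parent at several plausible substrate levels, checking kcat/Km because I don't know S inside the cell.

One vessel goes to the top plate producer, one to the slowest mutant still standing, and one to the widest activity gap left. I'll follow alcohol, substrate, biomass and, if possible, aldehyde.

The support for this bet is thin, so I'll repeat any win and see whether turning down the parent's expression also helps.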